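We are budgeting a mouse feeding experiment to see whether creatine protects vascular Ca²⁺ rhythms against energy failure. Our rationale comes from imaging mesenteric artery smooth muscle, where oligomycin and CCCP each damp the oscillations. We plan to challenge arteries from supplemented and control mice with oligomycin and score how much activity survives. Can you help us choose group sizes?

First establish that your challenge tests energy failure. Oligomycin can imitate CCCP by generating reactive oxygen species (ROS), which might explain much of its effect.

Pilot vehicle, oligomycin and CCCP, each alone and with 10 µM MitoTEMPO, a mitochondrial antioxidant. Assay total ROS alongside superoxide, and compare each treatment's fractional inhibition (1 − after/before) between antioxidant conditions. Increased ROS with rescue confined to oligomycin would undermine your rationale. Other groups' results vary, so check this in your mice. Size the feeding experiment once antioxidant-resistant inhibition and a measured ATP fall justify it.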